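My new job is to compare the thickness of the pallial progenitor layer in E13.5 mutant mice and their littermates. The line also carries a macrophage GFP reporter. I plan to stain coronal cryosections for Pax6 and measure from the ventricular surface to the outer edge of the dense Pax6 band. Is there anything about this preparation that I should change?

The usual slide-mounted cryosection has a flaw in this region: it undercounts and displaces macrophages on the ventricular surface. If I wanted their density or position, I would fix embryos whole and stain thick slices inside agarose. But my measurement runs across the Pax6-positive tissue, and a macrophage missing from its surface moves neither boundary. I need matched section levels, identical fixation and measurements perpendicular to the ventricle, taken blind to genotype. I will keep the cryosections and start cutting.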